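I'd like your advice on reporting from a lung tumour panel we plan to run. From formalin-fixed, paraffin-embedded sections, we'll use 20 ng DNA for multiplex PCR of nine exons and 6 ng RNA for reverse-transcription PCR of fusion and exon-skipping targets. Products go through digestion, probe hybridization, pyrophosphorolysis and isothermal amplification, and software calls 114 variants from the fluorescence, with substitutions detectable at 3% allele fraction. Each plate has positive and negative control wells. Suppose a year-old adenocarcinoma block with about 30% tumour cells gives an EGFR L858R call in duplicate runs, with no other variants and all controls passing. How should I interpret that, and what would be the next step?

Let's trace the mutant molecules from the block. With 30% tumour cells and a heterozygous mutation, we expect roughly 15% mutant alleles, about five times the detection limit. Our 20 ng holds roughly 6,000 copies of the locus, so about 900 would be mutant. Even if fixation leaves only a tenth amplifiable, we carry about 90 into PCR, and a year of storage is unremarkable.

Could normal DNA turn into this signal along the way? Fixation damage mainly produces C-to-T and G-to-A changes through cytosine deamination, whereas L858R is a T-to-G change, c.2573T>G. Polymerase errors would have to approach percent levels at that exact base twice, which is very unlikely. Pyrophosphorolysis then strongly favours a perfectly matched probe. If wild-type background were nevertheless leaking through to the final amplification, we would expect scattered or inconsistent calls. Instead we have one common adenocarcinoma driver, reproduced, with everything else negative.

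Could it have come from another sample? Passing negative controls and agreement between runs argue against stray amplicon. They cannot exclude a block mix-up, but nothing here suggests one, and routine identity checks cover that.

We should report EGFR L858R as detected, an activating exon 21 mutation that predicts sensitivity to EGFR inhibitors, with no other panel variants detected. Provided the assay is validated for clinical reporting in our laboratory, this needs no special confirmation. The next step is to send it to the treating oncologist or tumour board for stage-appropriate treatment, typically based on osimertinib. If the patient has progressed on an EGFR inhibitor since this block was taken, we would test fresh tissue or plasma for resistance.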